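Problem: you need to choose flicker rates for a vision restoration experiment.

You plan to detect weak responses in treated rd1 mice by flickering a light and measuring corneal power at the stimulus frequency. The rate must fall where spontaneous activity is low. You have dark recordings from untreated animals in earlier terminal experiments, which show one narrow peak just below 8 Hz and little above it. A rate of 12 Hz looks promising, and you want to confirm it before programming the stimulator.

Check which anaesthetic was used for the baseline. A slow, narrow rd1 peak suggests urethane, which moves the rhythm to about 7-8 Hz and shrinks its width from roughly 5 Hz to 1 Hz. Under ketamine/xylazine it sits at 10-15 Hz, in agreement with isolated retina. Your apparently quiet 12 Hz could therefore land in the middle of the oscillation, where spontaneous power might be mistaken for restored vision. Paralysis and ventilation do not explain the slowing.

To obtain a usable baseline, proceed as follows.

1. Anaesthetise new mice with ketamine (87.5 mg/kg) and xylazine (10 mg/kg) intraperitoneally. Add 10% ketamine doses before the roughly hour-long effect wanes. Avoid benzodiazepines, which can create a falsely quiet spectrum, and treat isoflurane and barbiturates as suspect.
2. Allow spontaneous breathing, whose 1-3 Hz artefacts lie well below the rd1 peak. If paralysis is essential, establish surgical anaesthesia and ventilation before pancuronium (0.4 mg/kg intraperitoneally). Use a top-up timetable from unparalysed animals, track heart rate continuously and treat any arousal immediately.
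3. Secure the head and whiskers, and acquire corneal signals in darkness with a 0.1-500 Hz passband at 2 kHz.
4. Band-pass five-second segments at 1-45 Hz, remove those with artefacts and compute a mean spectrum per eye.
5. Fit an aperiodic background plus Gaussian peaks to log power. Read the centre from the Gaussian mean, and multiply its standard deviation by 2.355 for the width.
6. Verify that healthy controls show no such peak and that it is independent of respiration and heartbeat.
7. Mark an exclusion band around the median centre, broadening the median width to span the variation among mice. Expect at least 5 Hz around 11-13 Hz. Choose flicker rates well outside it, and use the same anaesthetic for the treated animals.

Keep the old recordings only as evidence that an oscillation exists. The drug effect is large but thinly documented, and awake values may differ, so confirm each chosen rate against a dark recording in every session.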